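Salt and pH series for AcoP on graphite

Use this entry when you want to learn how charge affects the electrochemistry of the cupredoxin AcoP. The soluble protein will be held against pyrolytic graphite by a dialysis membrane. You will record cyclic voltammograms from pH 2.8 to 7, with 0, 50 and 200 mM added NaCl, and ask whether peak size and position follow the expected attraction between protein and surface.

Settle the usable pH range before filling in the grid. Dissolved AcoP retains its secondary structure and copper site at pH 2.8, but most of its direct signal on graphite disappears at 3.5 or lower. There are anecdotal signs that it stays missing back at 4.8. On a reused film, a lingering loss could pass for an electrostatic effect in every later buffer.

1. Cycle two films at pH 4.8 until their waves are steady, and note the peak areas and positions. AcoP responds here, so this is your reference.

2. Move one film to the test pH for as long as a measurement takes. Keep the salt fixed so that only one variable changes.

3. Give the second film the same transfers and waiting times at pH 4.8. This shows what handling and aging cost.

4. Return both to the starting buffer and rescan at intervals, comparing each with its own initial signal. Reuse the test film if it recovers as well as the control.

5. Schedule the lowest pH last, so that a lasting loss cannot affect the milder conditions.

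6. If an extra deficit remains, first try a new film at each pH, moving downward in small increments. This locates the limit without carrying over earlier exposures.

7. Apply the return check at pH 7 as well. The wave is unstable there, while 200 mM NaCl stabilizes it, so low-salt readings may depend on when you take them.

8. Repeat the range check whenever you change protein or surface. Even at pH 4.8, AcoP gives a wave on carboxyl-terminated gold and none on butanethiol-coated gold.

The acid loss probably reflects a structural change on the surface, although an unproductive orientation is also possible. A missing wave alone demonstrates neither charge repulsion nor inactive protein. Run the main salt series at pH 4.8, and extend it only to conditions that give stable waves.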